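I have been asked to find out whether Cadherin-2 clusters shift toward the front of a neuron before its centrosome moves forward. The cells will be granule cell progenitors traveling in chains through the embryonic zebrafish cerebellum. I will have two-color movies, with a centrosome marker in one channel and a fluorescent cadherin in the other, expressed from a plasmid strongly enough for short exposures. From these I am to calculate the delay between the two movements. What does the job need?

These movies come from cells making extra cadherin, and my best traces will come from those making the most. So the delay means something only if those cells migrate normally.

Shortening the ectodomain while keeping the tail would give me a dominant negative, which keeps bright cells out of chains. Tagged full-length protein reportedly arrests them too, though the evidence is slight. I need to remove repeats EC2–EC4 and also put mCherry in place of the cytoplasmic tail. Bright cells tolerate that version, and neither change is known to suffice alone.

I'll express it mosaically, heat-shock around migration onset, and compare departure, chain formation and direction with unlabeled neighbors. Dominant-negative siblings will show me what disruption looks like. Speed won't settle it, because cells lacking Cadherin-2 can wander at a normal pace.

I also need a membrane counterstain, plus colocalization and co-immunoprecipitation with differently tagged full-length protein. Even then, a match to native cadherin is unproven. I'll calculate the delay once bright cells pass the comparison, and describe it as the timing of reporter clusters.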